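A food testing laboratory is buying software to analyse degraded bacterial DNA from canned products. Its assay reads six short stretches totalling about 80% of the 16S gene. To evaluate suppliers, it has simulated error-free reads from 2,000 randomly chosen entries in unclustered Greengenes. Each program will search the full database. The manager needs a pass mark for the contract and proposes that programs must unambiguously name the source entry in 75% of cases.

**Question 1. Could a perfect program pass?**

Almost certainly not. Expect only about 40% of entries, around 800 here, to be uniquely identifiable. Most others share every sequenced base with a relative that differs elsewhere. Even flawless reads cannot separate them.

**Question 2. How should the laboratory find the true ceiling?**

The rough figure comes from a single panel and database, so it should count directly. After fixing its rules for duplicates and ambiguous bases, it should run in silico PCR on the full reference, allowing about two mismatches per primer. It should keep only read bases, excluding primers, and group entries matching across all regions, with non-amplification as a separate state. The ceiling is the fraction of test entries that amplify and have no groupmate anywhere in the database.

**Question 3. What should the contract require?**

It should set precision and recall targets for the correct groups and demand exact names only for unique entries. Otherwise it penalises honest reports of ties and rewards lucky guesses.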